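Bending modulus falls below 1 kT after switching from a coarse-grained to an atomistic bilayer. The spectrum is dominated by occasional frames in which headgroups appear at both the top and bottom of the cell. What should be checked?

Check periodic wrapping first. The bilayer is almost certainly straddling the z boundary in those frames, so some headgroups are displaced by a whole box height. These jumps add enormous spurious power, and the fitted modulus collapses.

1. Confirm it by plotting each leaflet's z range and the low-q power against time. Their spikes should coincide, and omitting those frames should raise the modulus sharply.
2. Reimage the trajectory. Make molecules whole, cluster the lipids or centre on one tail-end atom, then centre the whole bilayer and wrap. Centring a split membrane on its centre of mass can put water in the middle.
3. Check selections carried over from the coarse-grained model. Use one phosphorus per phospholipid, and assign leaflets once from an intact frame, checking their counts.
4. If spikes remain, look for empty grid cells filled with zero height. Use a coarser grid or interpolate periodically.
5. If the spectrum is clean but the modulus is still wrong, check units and Fourier normalisation with a synthetic sine wave of known amplitude.

Refit the repaired trajectory below roughly 0.7 nm⁻¹, expecting about 20 to 30 kT for a typical fluid phosphatidylcholine. If reimaging remains unreliable, calculate heights as minimum-image distances from a bilayer centre obtained by a circular mean of the tail z coordinates.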